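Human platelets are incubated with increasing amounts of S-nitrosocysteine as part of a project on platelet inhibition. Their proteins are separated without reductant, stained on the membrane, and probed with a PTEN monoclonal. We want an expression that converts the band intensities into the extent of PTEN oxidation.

Measure the reduced band against total lane protein, giving R. If fraction f is oxidized and detected with relative efficiency e, then R = k(1 − f) and the oxidized signal is kef, where k reflects PTEN abundance. The customary ratio becomes ef/(ef + 1 − f), which underestimates f when e is small, as can happen after S-nitrosocysteine. R contains no e, so report **100 × (1 − R_dose/R_untreated)**.

Cancelling k requires unchanged abundance, and platelet behavior needs checking. In split lysates, DTT should restore equal signals across doses. No recovery with validated ascorbate then supports a disulfide.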